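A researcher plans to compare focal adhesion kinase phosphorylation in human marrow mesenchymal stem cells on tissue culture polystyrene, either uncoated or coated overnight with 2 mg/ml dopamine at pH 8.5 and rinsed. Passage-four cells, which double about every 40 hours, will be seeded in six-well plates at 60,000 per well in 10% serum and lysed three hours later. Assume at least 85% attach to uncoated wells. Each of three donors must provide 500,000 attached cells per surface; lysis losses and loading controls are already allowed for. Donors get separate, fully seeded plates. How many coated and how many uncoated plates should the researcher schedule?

Each uncoated well receives 60,000 cells, of which at least 85%, or 51,000, attach. Reaching 500,000 takes 9.8 wells, so ten are needed. Because donors get separate, fully seeded plates, this rounds up to two plates per donor, whose twelve wells supply at least 612,000 attached cells. Proliferation adds nothing dependable, since three hours is a small fraction of a 40-hour doubling time and freshly seeded cells are still spreading.

The attachment figure applies only to uncoated plastic, so the coated plates need their own argument. Two plates receive 720,000 cells and meet the target provided about 70% attach. The question is whether polydopamine could plausibly push attachment below that level.

Toxicity is one possible route, because free dopamine oxidizes in culture medium and generates peroxide and reactive quinones. Here, however, it has polymerized overnight and the wells have been rinsed, which removes most soluble material and loose particles. What remains is a thin film that mesenchymal stem cells generally tolerate well, and the exposure is short. Serum blocking is another possibility, as the film binds albumin readily. It also binds vitronectin and fibronectin from the same 10% serum, so attachment should be similar to that on tissue culture plastic, or somewhat better, although reports of an improvement are mixed.

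Space could limit attachment if the wells were crowded, but 60,000 cells on roughly 9.6 square centimeters is only about 6,000 per square centimeter, leaving ample room. Protein retained on the film during extraction could reduce recovery, but lysis losses are already included in the requirement. None of these considerations justifies a third coated plate for each donor.

The researcher should schedule six coated and six uncoated plates, twelve in all, giving each donor two of each and requiring 1.44 million cells per donor at seeding. The uncoated number follows directly from the stated assumption, and the coated number is very likely to be sufficient given the margin that rounding already provides.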